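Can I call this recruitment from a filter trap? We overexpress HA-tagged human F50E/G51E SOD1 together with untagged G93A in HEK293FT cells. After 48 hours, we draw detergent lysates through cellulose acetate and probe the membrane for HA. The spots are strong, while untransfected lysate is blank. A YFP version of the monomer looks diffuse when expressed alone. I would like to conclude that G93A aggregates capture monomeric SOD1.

Best answer: Your blank contains no monomer, so it cannot show whether the monomer gets trapped unaided. Untagged F50E/G51E becomes about as detergent-insoluble as A4V in these cells by 48 hours. That behavior is known from pelleting, so check it on your membrane. Diffuse YFP fluorescence does not establish detergent solubility.

Express HA-tagged monomer, wild type and A4V separately, keeping your expression level, harvest time and detergent. Divide trapped signal by input signal for each. Unless the monomer resembles wild type, a spot alone cannot demonstrate recruitment.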